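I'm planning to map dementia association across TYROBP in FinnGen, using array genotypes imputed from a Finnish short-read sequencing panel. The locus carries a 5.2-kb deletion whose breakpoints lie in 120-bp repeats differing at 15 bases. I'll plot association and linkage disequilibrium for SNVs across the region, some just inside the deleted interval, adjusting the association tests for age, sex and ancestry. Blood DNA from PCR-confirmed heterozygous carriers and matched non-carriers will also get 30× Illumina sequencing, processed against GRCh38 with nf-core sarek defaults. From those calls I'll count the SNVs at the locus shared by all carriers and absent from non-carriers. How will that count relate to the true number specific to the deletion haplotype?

If your count proved wrong despite correct PCR genotypes, good coverage and clean non-carriers, the error would have to be something the deletion itself creates. That points to alignment. The deleted chromosome carries one hybrid repeat, beginning as the left copy and ending as the right, which GRCh38 does not contain.

A read anchored in either flank will continue across the crossover into sequence from the other copy. Fifteen differences in 120 bases is about one mismatch in eight. With BWA-MEM scoring one point per match and roughly minus four per mismatch, extending through the repeat generally beats clipping. The differences then look like heterozygous SNVs just inside the deleted interval. At 30×, several reads should support each, and they will recur in carriers and never in non-carriers, which is exactly what your filter selects.

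Requiring a call in every carrier could also lose real variants through dropout, but that should be uncommon in unique sequence at this depth and is unlikely to cancel the excess.

Your count will therefore probably be too high, by several and up to about 15 false SNVs, depending on clipping and filtering. The short-read imputation panel may contain the same artefacts, which would show strong linkage disequilibrium and share any dementia association because they tag the deletion. A variant in truly deleted sequence cannot lie on that haplotype. Flag calls in both repeats, realign against a reference including the deletion junction, and Sanger-sequence the junction PCR product. Count only variants that the hybrid repeat does not explain.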